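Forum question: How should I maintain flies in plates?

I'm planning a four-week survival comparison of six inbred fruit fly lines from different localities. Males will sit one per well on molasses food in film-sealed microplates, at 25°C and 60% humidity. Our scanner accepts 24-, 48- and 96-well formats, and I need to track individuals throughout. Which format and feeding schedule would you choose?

Best answer

Whatever you choose will be imposed on six different backgrounds. A common condition is rarely equally comfortable for everyone, and those furthest from their preferred range get underrated. Biochemists meet this with caspase-8, which looks feeble at cutting gasdermin E in standard buffer but does much better in mild acid, for reasons still unknown.

Your equivalent of the buffer is how long a fly stays in one well. Leave it too long, and an intolerant line will seem to age quickly, even while another looks perfectly normal.

Perhaps surprisingly, the trouble appears to come from water condensing inside the wells rather than from food drying. Some strains manage on weekly changes and others die early. Moving to 48 or 24 wells doesn't rescue them and may lower survival late in the assay.

Use 96-well plates with about 170 µL of food, sealed once it is cool and its surface dry. Move all lines every 2–3 days, which improves survival in the sensitive ones. Aspirate through a cross cut in the film, keep each fly's well position, and budget for about eleven transfers.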